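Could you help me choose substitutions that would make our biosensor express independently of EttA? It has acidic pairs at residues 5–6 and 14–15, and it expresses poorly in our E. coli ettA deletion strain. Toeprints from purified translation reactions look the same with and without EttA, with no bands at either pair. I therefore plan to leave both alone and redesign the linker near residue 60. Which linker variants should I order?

Hold the order, because both early pairs remain better candidates. EttA dependence is strongest within the first 20 residues and fades by about 30. Ribosomes may fall off at such pairs, and departed ribosomes give no toeprint.

Locate the site with EttA-EQ2, the ATPase-deficient double Walker B mutant, which enters an empty E site and stays bound. Expect a start-codon band, although enough ribosomes can escape initiation to be captured further on.

1. Make two control templates, each with one pair changed to asparagine or glutamine.
2. Translate these and the native template with buffer, active EttA or EttA-EQ2, starting at 5 µM protein. Reduce the mutant if it shows only initiation.
3. Run ladders, ribosome-free controls and thiostrepton initiation markers alongside.
4. Look for an internal EttA-EQ2 band that disappears from the matching lane when its pair is neutralised. Count back 15–16 nucleotides to the P site.

Then order single substitutions at that pair and compare reporter expression in both strains. Band position alone cannot identify the causal residue, and some acidic pairs are harmless.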